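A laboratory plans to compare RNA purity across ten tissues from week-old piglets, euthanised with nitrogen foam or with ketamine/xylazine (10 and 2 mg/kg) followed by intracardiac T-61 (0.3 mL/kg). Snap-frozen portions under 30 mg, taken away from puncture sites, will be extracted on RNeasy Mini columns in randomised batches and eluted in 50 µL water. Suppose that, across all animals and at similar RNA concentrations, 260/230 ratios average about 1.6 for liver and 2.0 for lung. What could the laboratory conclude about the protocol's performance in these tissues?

Let's trace what could absorb at 230 nm and still reach the eluate. We start with euthanasia, since ketamine, xylazine and the ingredients of T-61, including its dimethylformamide solvent, absorb ultraviolet light. Evenly distributed, ketamine would amount to roughly 0.3 µg in a 30 mg portion, and T-61 to about 10 nL. Intracardiac delivery could concentrate it in the heart and lungs, but these small molecules should wash through silica, whereas we need enough residue to raise A230 by a quarter against micrograms of RNA. Inhaled foam surfactant should also wash out. Both would be expected to affect lung at least as much as liver, yet lung is the cleaner tissue, so neither is a convincing explanation.

Next we take the extraction. Guanidinium thiocyanate from the lysis buffer absorbs strongly near 230 nm, and traces can produce a ratio of 1.6. But a fixed carryover mainly penalises dilute samples, and our concentrations are similar. Randomised batches spread washing differences across tissues, while the water, tubes and freezing are common to both. Keeping portions under 30 mg limits overloading, and avoiding puncture sites removes local drug deposits. Liver could still carry through more glycogen or other material, or cause the column to retain more salt, but that would be part of how the protocol performs on liver, which is what we are measuring.

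We can therefore conclude that this protocol gives lower purity by the 260/230 criterion in piglet liver than in lung, with lung at about the usual target and liver modestly below it. The ratio doesn't identify the contaminant or show that the RNA is degraded, and RNA at 1.6 often works well in RT-qPCR. If an application needs cleaner liver RNA, we would try less input tissue and an extra RPE wash.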